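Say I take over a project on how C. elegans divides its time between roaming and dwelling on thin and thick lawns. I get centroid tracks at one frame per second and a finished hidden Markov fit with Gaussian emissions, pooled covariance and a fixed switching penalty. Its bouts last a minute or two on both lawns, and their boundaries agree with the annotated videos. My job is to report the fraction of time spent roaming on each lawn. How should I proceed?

These data come from a camera locating each worm's center once a second, with differences between positions giving the movement features. The model then assigns a state to each frame, and my roaming fractions are just counts of those assignments.

With worm tracks at this rate, bench experience is that Gaussian emissions tend to give states lasting only seconds. When that happens and the switches don't correspond to real behavior, Student's t emissions are the thing to use. But the fit I'm being given has bouts of a minute or two on both lawns, and its boundaries already agree with the video. There is no fragmentation to repair, so Gaussians suffice.

I'll keep the existing labels and identify roaming as the faster state. For each worm, I'll divide the number of roaming frames by the total number of tracked frames. Neighboring frames aren't independent replicates, so each animal will contribute one fraction. Then I'll plot those fractions by lawn thickness and report the difference with a confidence interval.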